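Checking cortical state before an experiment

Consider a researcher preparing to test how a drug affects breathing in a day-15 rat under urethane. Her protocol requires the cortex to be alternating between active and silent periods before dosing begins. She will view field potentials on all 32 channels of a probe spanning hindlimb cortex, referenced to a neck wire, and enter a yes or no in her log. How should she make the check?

Age matters when slow waves are used to locate a layer or choose a fixed recording depth. In this cortex under urethane, delta waves reverse near 400 µm in adults, in layers II–III, but near 750–900 µm at days 14–16, in layers IV–V. Someone who borrowed the adult landmark would misplace contacts or mislabel them, and would need to match the reversal to anatomy in pups first.

This researcher, however, is viewing the whole cortical depth and asking only whether activity alternates in time. Wherever the reversal falls, she has channels away from it on which to see the waves. Her answer uses neither a layer name nor a depth, so the ordinary inspection is sufficient.

1. Let the preparation settle after insertion, and check that body temperature and breathing are steady.

2. Display all channels at the same gain, with a passband that retains both slow waves and faster activity. Disregard broken or saturated channels.

3. Scroll through a few minutes of recording in windows of about ten seconds. Look for stretches rich in fast activity, separated by quiet stretches and accompanied by large slow deflections.

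4. Confirm that the transitions occur at about the same time on many channels. The deflections need not share a sign or size, and a few channels with weak slow waves do not count against the pattern.

5. Compare the rhythm with breathing and heartbeat. Deflections locked to either call for a check for movement or electrical artefact.

6. Save a representative stretch and log the time and verdict. If activity is continuous, wait, reassess the anaesthetic state and look again.

There is no need for extra calibration animals, dye tracks or a measurement of the reversal. Once she sees sustained alternation across the probe, she should enter “yes” and begin dosing.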